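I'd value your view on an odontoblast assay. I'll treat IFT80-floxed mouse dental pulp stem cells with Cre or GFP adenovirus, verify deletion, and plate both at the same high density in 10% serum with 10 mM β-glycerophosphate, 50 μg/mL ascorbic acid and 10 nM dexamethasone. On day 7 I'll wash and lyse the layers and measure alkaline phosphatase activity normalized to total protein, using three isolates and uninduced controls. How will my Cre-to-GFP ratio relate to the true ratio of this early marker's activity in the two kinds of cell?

I'll start with where the enzyme sits. Alkaline phosphatase is anchored by a lipid to the outside of the plasma membrane, so it stays with the cells through washing. Some is shed into the medium and discarded, and some leaves in matrix vesicles that lodge in the collagen. Could one group hide much more of its enzyme there? That would matter in a heavily mineralized layer that resists extraction, but at day 7 I expect little mineral and most of the activity still on cells. A lysis buffer containing Triton, with scraping, should recover similar fractions from both, whereas spinning down a detergent-free lysate would discard the membranes.

Next I follow it into the assay. Serum phosphatase and the inhibitory phosphate released from β-glycerophosphate mostly leave with the washes. I would use Tris-buffered saline, omit EDTA and phosphatase inhibitors, and read within the linear range, so that product tracks the amount of active enzyme in both lysates.

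Then I come to the denominator. IFT80 loss may slow proliferation, but dense plating limits the difference in cell number, and dividing by protein largely corrects the rest. Ascorbate encourages collagen deposition, so controls making more matrix could have extra protein that lowers their apparent specific activity. To hide a twofold difference, though, that extra protein would have to rival all the cellular protein in the lysate. After one week that seems unlikely, particularly as deposited collagen dissolves poorly in mild detergent and responds weakly in common protein assays.

I therefore expect your Cre-to-GFP ratio to track the true ratio of cell-associated activity closely, with no substantial bias in either direction. If deletion halves the activity, you should read about 0.5, and the uninduced controls will show how much of the difference depends on induction.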